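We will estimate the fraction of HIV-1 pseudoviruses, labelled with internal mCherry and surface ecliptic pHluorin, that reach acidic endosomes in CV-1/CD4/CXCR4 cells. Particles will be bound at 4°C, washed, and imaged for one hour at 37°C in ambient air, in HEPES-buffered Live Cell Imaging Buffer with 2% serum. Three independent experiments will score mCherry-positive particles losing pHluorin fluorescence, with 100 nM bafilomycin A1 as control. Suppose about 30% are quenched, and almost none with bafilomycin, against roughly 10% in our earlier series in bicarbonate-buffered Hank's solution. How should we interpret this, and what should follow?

Ecliptic pHluorin goes dark on acidification, while mCherry continues to mark the particle. Bafilomycin blocks the endosomal proton pump, so the near absence of quenching in that control supports genuine entry into acidic compartments.

It does not explain the difference between series. Uptake and acidification depend on the medium's pH, nutrients and serum. Bicarbonate-buffered Hank's solution can drift alkaline if used in air, and any difference in serum could also alter endocytosis. Such effects can develop within an hour and could plausibly account for a threefold change. Because the buffer changed along with the series, we cannot separate its effect from differences in cells or virus.

We will therefore report about 30% as the fraction acidified within one hour in this imaging buffer, without pooling it with the earlier 10% or treating either as intrinsic to the virus. Next, we will compare both buffers on the same day with one virus preparation and cell passage, matching serum and measuring the medium's pH before and after imaging. If the gap persists, the buffer is responsible, and subsequent comparisons must use a single medium.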